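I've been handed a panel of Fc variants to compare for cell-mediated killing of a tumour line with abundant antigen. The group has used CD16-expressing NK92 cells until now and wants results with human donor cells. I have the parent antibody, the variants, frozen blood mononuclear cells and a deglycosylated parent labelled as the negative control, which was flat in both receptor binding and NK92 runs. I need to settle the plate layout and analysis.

A quick analysis that used the deglycosylated wells as background could understate high-dose killing by as much as 40% or so. Primary cells are much more sensitive than NK92 cells, and that tube may behave like the parent shifted roughly 200-fold to the right. Subtracting its top-dose value everywhere would also push my low doses below zero. I'll give it a full curve, as I would any weakened antibody.

I'll isolate CD56+ cells, which give more consistent lysis than unfractionated cells, rest them overnight, and use five per target for three hours. Within each donor, every antibody gets identical tenfold steps from 0.0001 to 1,000 ng/ml. I can trim uninformative low doses after a pilot.

My baseline will be effectors plus targets without antibody. I'll include spontaneous and maximum release wells, calculate 100 × (sample − spontaneous)/(maximum − spontaneous), and subtract baseline lysis from every curve. To test Fc independence, I'll add F(ab')2 fragments or CD16 blockade, along with antibody-treated targets without effectors.

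Then I'll fit four-parameter logistic curves and compare log EC50 differences and maximum lysis ratios within donors. The parent must show both plateaus, and the control should return to baseline at low doses. If a curve is still climbing at the top, I'll report its top-dose lysis and the concentration shift at equal lysis. I can call the control silent only where it matches my baseline.

If it does kill, many weak Fc contacts acting together might be responsible, but that is unproven. About 0.5% glycosylated contaminant could look similar, so I'll check purity. I'll also keep the NK92 assay, because primary cells may hide small gains among the variants. The sizes I'm expecting rest on one antibody and target line, so my pilot has to establish them for this panel.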